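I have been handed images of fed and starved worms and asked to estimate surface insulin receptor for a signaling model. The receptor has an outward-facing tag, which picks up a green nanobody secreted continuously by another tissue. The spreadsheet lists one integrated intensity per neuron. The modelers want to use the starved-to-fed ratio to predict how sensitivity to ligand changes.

I can't pass that ratio along yet. With no washout, green includes receptor already internalized, and I can't assume acid and proteases erase it. Total equals S(1 + kT), for surface signal S, uptake rate constant k and internal fluorescence lifetime T. Slower uptake could dim a neuron while increasing its surface receptor.

I don't know which pool dominates here. I'll compare summed punctate and diffuse green under both diets, checking compartments with endosome markers and photobleaching of directly tagged receptor. If much is internal, the model needs a surface-selective readout, such as pHluorin.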